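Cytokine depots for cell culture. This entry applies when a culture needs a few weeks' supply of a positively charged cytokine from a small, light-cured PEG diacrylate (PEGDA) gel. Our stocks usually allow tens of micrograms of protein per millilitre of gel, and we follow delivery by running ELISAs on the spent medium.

1. Cure 10% PEGDA with 5% 3-sulfopropyl acrylate potassium salt and no cytokine. Curing radicals can leave almost all of a dilute protein undetectable, although concentrated test proteins release well.
2. Wash in PBS for five days to remove unreacted ingredients, then sterilise and rinse.
3. Soak in five gel volumes of cytokine, starting at 2 µg/mL, for 24 hours at 37 °C. The negatively charged network binds it and slows its escape.
4. Pilot your actual protein at its working concentration, because the evidence for weeks of release covers only IL-4 in vitro.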